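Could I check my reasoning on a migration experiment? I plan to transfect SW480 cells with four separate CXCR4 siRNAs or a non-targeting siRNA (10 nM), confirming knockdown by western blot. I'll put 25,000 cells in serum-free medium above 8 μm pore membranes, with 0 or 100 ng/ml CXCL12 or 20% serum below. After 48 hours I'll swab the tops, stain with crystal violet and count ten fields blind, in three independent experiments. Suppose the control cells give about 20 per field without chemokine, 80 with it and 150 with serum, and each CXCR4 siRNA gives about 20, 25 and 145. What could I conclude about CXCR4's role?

You could conclude that CXCR4 is needed for most of the migration these cells make in response to CXCL12, while basal and serum-driven migration are largely unaffected by its loss, provided the blots confirm knockdown.

CXCL12 adds about 60 cells per field in the controls and only about 5 after knockdown, so roughly 90% of the response has gone. Four separate siRNAs giving the same pattern make an off-target explanation very unlikely.

Since 48 hours is long enough for cells to divide, I do wonder whether the siRNAs could simply be slowing growth and leaving you fewer cells to count. But to turn 80 into 25, they would have to cut cell numbers by about two thirds, and that would show in your other wells. The counts without chemokine are 20 in both groups, and with serum, where division should contribute most, they are 150 and 145. Those cells are evidently present in normal numbers and quite able to cross the membrane.

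Could the extra cells instead come from CXCL12 driving division through CXCR4? Going from 20 to 80 that way would take two additional doublings in two days without serum. SW480 cells need roughly a day or more per doubling even in complete medium, so that isn't a credible account of the increase. A growth effect doesn't change the interpretation here.

The intact serum response also makes biological sense, because serum contains many attractants that act through other receptors. As for the remaining 5 cells per field, they could reflect residual CXCR4 or ordinary counting variation, and I wouldn't read anything into them.

I would report the counts with the three independent experiments as your replicates, and write that CXCR4 knockdown nearly abolishes CXCL12-stimulated migration of SW480 cells without impairing their general motility.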